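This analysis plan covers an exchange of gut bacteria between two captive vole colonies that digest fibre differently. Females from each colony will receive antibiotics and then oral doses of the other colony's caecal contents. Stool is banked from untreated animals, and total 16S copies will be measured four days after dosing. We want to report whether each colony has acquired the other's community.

Reporting success from restored copy numbers could mistake native regrowth for engraftment, because load rebounds even without a transfer. Day four may also be too early. Depleted Jackson mice need about a week after gavage to resemble Taconic donors, versus about a day when each shares a donor's cage. Vole timings need checking.

We will pair compatible females with donors, or otherwise gavage on two consecutive days and wait at least a week. Each direction will be piloted for four weeks by sequencing donor-specific and native variants, since one direction can fail and co-housing may not rescue it.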